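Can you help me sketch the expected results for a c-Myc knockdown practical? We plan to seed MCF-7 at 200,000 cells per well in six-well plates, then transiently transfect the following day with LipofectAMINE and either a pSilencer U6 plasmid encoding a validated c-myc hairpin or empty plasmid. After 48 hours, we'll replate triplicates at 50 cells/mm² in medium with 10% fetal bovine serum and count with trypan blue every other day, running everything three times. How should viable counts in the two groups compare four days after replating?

Trypan blue counting tells me how many intact cells remain, so it combines division, death and attachment. MCF-7 cells depend on c-Myc for proliferation, so knockdown should lower the count even if few cells turn blue.

My main concern is that I'm also counting untransfected cells, and the endpoint falls six days after transfection. Could they hide the effect? If roughly half receive plasmid and those grow twofold while the rest grow sixfold, the total is still only two thirds of control. Plasmid loss will soften the difference, but missed divisions aren't recovered. Delivery would have to fall to roughly 10 to 20% for the gap to disappear into counting noise.

Could lipid toxicity mimic knockdown? Both groups receive lipid and DNA, and replating equal viable numbers removes most early differences. With an inactive hairpin, I'd expect nearly overlapping curves.

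I'd therefore sketch two rising curves from 50 cells/mm², with a small gap at day two and a clear one at day four. As rough estimates, empty-vector cells should reach 200 to 400 cells/mm², and the hairpin group about half to three quarters of that, depending on transfection efficiency. Both remain below confluence, so crowding shouldn't conceal the difference.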